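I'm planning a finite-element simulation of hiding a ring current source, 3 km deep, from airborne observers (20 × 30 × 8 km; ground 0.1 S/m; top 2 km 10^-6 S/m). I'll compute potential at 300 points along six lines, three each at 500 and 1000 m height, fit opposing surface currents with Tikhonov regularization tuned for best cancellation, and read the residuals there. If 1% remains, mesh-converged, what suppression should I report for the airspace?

Let's sketch the ground, the poorly conducting top layer representing air, and our six lines. The residual measures how well the surface currents reproduce the negative of the source potential at 300 points. Those same points choose both the currents and the regularization.

What would we see if there were no cloak across the airspace? Given enough adjustable currents, we could still get 1%, with narrow valleys of cancellation along the lines. Mesh convergence would only confirm that we had computed those valleys accurately.

Smoothness offers some protection, since potential in the air obeys Laplace's equation and a deep source makes a broad pattern. But our correcting currents are only 500–1000 m below the observers, so their fields can vary over roughly that distance. Three lines per height across a 20–30 km domain leave gaps of several kilometres, or large unsampled flanks if they are bunched. Cancellation over a whole enclosing surface would bound the interior residual, but cancellation along lines does not. Tuning for the best fit also favours weak regularization, allowing strong, irregular currents. An off-line residual of just 10% would lose 20 dB, and that is quite plausible here. Near the surface electrodes, we could even increase the signal.

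We should also remember that this readout is electric potential. Cancelling it does not generally cancel the ring's magnetic field, which an aircraft could detect.

So we can report 99% suppression, or 40 dB if the 1% is an amplitude ratio, only for potential at the fitted points. We have no airspace figure yet, and it will probably be substantially worse. We should freeze the currents, evaluate a dense independent grid between and beyond the lines at several heights, and report RMS and worst-case residuals over a stated volume. If those are poor, we refit with area-wide sampling and choose the regularization on held-out lines.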